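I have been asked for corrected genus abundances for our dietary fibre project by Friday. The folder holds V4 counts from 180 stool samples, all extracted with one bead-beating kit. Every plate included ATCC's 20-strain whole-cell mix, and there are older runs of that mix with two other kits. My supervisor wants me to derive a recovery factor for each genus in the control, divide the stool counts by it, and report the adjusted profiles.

Those factors only transfer if the control's errors come from our workflow. This product can yield roughly five times its nominal Bacillus share even with kits that handle other material well. That pushes the remaining shares down, so I could end up writing a quirk of the vial into every stool profile.

I will start with the older runs. Expected share is cell fraction times 16S copy number, normalized to sum to one, and I need observed over expected for each genus and kit.

Next I need an independent whole-cell mock, such as Zymo's. I will extract both products in duplicate with all three kits, include blanks, and sequence matching DNA standards to expose errors after extraction.

If every kit badly skews ATCC alike but recovers the other within about threefold, I will report the anomaly, derive no factors from it, and deliver unadjusted profiles. If both mocks fail throughout, I will examine our shared steps.

Evidence for this quirk is limited, so I should also request another lot and Bacillus qPCR.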